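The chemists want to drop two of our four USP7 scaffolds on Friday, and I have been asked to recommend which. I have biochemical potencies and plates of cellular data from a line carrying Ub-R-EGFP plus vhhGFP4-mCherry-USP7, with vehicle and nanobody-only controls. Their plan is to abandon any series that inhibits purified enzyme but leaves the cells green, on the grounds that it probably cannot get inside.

Would these cells dim even with complete inhibition? Probably very little. Held by such a tight nanobody, inactive USP7 can protect the reporter nearly as well as working enzyme, and better than nanobody alone. I could end up discarding our best chemistry.

I will loosen the tether with the single substitution R35Q, which retains recruitment but makes brightness require catalysis. At equal mCherry, a catalytically dead version must be much dimmer than the active one, and a validated inhibitor must lower EGFP. My recommendation waits until all four scaffolds have been retested that way.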